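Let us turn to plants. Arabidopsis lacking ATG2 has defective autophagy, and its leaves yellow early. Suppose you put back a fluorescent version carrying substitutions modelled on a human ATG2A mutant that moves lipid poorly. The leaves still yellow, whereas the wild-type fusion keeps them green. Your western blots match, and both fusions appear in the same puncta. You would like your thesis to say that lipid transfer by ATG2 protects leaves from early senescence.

Notice that none of your controls involves catching a second membrane. A blot tells you that the protein exists, and a punctum tells you that it has arrived. But ATG2 also holds two membranes together, and your substitutions might have loosened that grip.

Some human transfer mutants have been reported to have this very defect. That rests on a single unquantified observation in vitro, and we cannot say whether it applies in a leaf. You have to check your own protein.

So purify both versions, put membranes on beads, and ask how well each version recruits fluorescent liposomes. Work down through a range of concentrations, because excess protein can disguise a feeble tether, and run beads without protein for background. Then measure transfer using the same lipids, vesicle sizes and partners. Why not just measure transfer? Because fewer contacts would reduce that too.

If tethering holds and transfer fails, your thesis sentence has support. If tethering suffers, or you never test it, say that the yellowing fits a need for transfer, but that faulty tethering could also explain it.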